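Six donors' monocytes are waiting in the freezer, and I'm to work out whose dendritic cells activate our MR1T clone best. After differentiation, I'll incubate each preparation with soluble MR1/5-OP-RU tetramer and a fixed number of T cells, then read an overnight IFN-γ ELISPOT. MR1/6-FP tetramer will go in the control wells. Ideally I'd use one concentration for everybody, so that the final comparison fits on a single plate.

The choice that matters most is that shared concentration, and the control has to help me make it. It would be easy to go high so that every donor gives spots. But dendritic cells given high doses of MR1/6-FP tetramer can bring out an IFN-γ response, even though the same reagent is inert when bound to a plate. The basis is slim, just one clone and no quantitative description, and I have no idea whether donors would differ. If they did, I might mistake that for a difference in agonist presentation.

So I'll spend some cells from each donor on a pilot with our clone. Each gets reagent-free wells, MR1/6-FP at my highest candidate dose and all the dilutions I might use, and MR1/5-OP-RU at identical concentrations. I'll bracket 0.2 to 1 pM, where I expect half-maximal activation. There's no recognized safe ceiling, so I'll read each donor's control against that donor's own background.

If any control curve lifts, I'll repeat it with a second lot, with the tetramer coated on the plate, and with soluble tetramer on T cells alone. The coated wells won't give me a dose-for-dose comparison, because I can't say what fraction binds.

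I'd add anti-MR1 26.5 and isotype wells at that stage too. With the antibody, it should take about 30 times more agonist to reach half-maximum. Whether it touches the 6-FP response is unsettled, and since it binds cellular and soluble MR1 alike, inhibition wouldn't tell me which is presenting.

Stepping both tetramers down is what I'd try first, though only the pilot can tell me whether it helps. For the final plate, I'll take a matched dose that gives clear, unsaturated agonist responses and leaves MR1/6-FP at background for all six donors. If there isn't one, I'll postpone the ranking and work through the checks.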